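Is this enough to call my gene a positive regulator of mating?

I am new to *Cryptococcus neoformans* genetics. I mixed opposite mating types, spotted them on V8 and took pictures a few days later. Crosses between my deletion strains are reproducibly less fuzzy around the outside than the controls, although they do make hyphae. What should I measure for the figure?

Measure when filaments first appear and how many form in the sparse interior of a diluted cross. A mutant freed from repression can be filamenting at around 8 hours and look less fuzzy days later, perhaps because its response finishes early. Your pictures fit either role.

Put a thin layer of V8 agar on slides. Combine the partners 1:1, using the same cell count for every cross, at a dilution where cells are separated and the control still filaments. Pipette onto one end and tip the slide to spread the liquid. Incubate at 26°C with shared lighting, and prevent drying.

Take pictures at 100–200× after about 8–9, 18 and 44 hours, moving the first session if the control is already well under way. Divide filaments by cells in interior fields of similar density, keeping edge scores apart. Later and fewer supports your positive regulator, whereas earlier and more points to a repressor.

Not every lab sees this reversal, so verify the direction by testing whether overexpression gives the opposite phenotype.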